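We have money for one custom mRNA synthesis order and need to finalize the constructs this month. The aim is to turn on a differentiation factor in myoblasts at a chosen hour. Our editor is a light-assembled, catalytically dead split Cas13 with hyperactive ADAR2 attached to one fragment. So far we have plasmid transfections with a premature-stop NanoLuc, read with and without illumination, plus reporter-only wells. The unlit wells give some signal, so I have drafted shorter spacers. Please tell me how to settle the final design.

The usual approach is to shorten the spacer or weaken the pairing of the Cas13 fragments. Both assume that unlit editing requires targeting. Yet the deaminase is intact and always active, and when overexpressed it can restore a reporter without a guide, presumably by acting on folded regions of the RNA. You could sacrifice induced editing and still have myoblasts receiving the factor early.

Settle the design in this order.

First, run five transfections: R has only the reporter, A adds the ADAR2 fragment, G adds the targeting guide to A, D has everything unlit, and L has everything lit. Keep deaminase levels equal and divide each reading by a second luciferase encoded on the reporter plasmid. Include a non-targeting version of G and a version of A in which an unrelated protein replaces Cas13.

Second, divide up the background. A−R approximates editing without a guide, G−A what the guide adds, and D−G spontaneous assembly. Interactions make the division inexact.

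Third, make the decision that matters most. If (A−R)/(D−R) is high, test wild-type and hyperactive domains side by side and keep the highest L/D with adequate editing. Do not pick E488Q/T490A expecting it to be quiet, since it tends to increase leak along with output. Reducing the dose may help but needs testing. A sizable G−A would justify guide changes, while a sizable D−G would justify another split site or dimerizer.

Fourth, scan spacer length and mismatch position under both lighting conditions, retaining long spacers.

Fifth, verify editing in RT-PCR sequencing traces by dividing the guanosine peak by the sum of the adenosine and guanosine peaks.

Base the order on L/D, since L/R exaggerates the switch. Delivery as mRNA and a different target could change which source dominates, so check a small homemade batch in myoblasts before spending the budget.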